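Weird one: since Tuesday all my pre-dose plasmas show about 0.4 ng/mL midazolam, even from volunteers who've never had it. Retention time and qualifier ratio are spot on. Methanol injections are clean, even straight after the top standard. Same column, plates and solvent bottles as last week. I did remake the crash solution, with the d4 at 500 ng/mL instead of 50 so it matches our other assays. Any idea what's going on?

It's almost certainly unlabelled midazolam in your d4 internal standard. Ten times more d4 brings ten times more impurity, so an unnoticed 0.04 ng/mL becomes 0.4. With a 3:1 crash, that takes only about 0.03% unlabelled material. It's real midazolam, hence the perfect retention time and qualifier ratio, and your methanol injections are clean because they never meet the crash solution.

To confirm, crash the same blank plasma with plain solvent and with freshly made d4 at 50 and 500 ng/mL, alongside Tuesday's solution. Compare raw midazolam peak areas:

- If the peak is absent without d4 and scales with it, the standard is responsible. Go back to 50 ng/mL, or get a purer lot if you must use 500.
- If only Tuesday's solution gives it, that batch picked up midazolam during preparation. Remake it in clean glassware.
- If it appears even without d4, which is much less likely, check the crash solvent and dispenser.

Your zero sample should give no more than 20% of the LLOQ response. Re-extract the batches run since Tuesday with their calibrators and QCs rather than subtracting 0.4, because calibrators made with the same crash carry the contribution too, and low results are the most affected. It's worth noting in the SOP why this assay uses 50, so nobody harmonises it again.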